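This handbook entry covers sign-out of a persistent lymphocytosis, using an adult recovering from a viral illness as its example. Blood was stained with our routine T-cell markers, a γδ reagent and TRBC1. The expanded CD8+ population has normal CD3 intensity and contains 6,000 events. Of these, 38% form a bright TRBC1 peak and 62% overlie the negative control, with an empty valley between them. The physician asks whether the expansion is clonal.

A panel containing TRBC1 without TRBC2 becomes unreliable when a subset stains dimly. Such subsets can be artefacts and are reported as indeterminate pending further testing. Here the cells are either bright or negative, so read the percentages in the normal way.

1. Confirm that γδ cells were excluded. They do not express a surface β chain and would inflate the negative fraction.

2. Confirm that the population was defined by markers such as CD3, CD8, CD5 and CD7. A gate based on TRBC1 would predetermine the answer. Examine any phenotypically distinct subset separately, since a small clone can be hidden within a larger mixed population.

3. Check that the gate holds at least 200 events, because sparse gates give unstable percentages. The 6,000 collected here are sufficient.

4. Check that the background T-cells form two clear peaks, which shows that the stain worked. Place the boundary in the valley. In this sample, no intermediate cells have to be forced to either side.

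5. Compare the positive fraction with the locally verified limits. More than 85% or less than 15% suggests restriction, because a clone uses a single isoform. A value of 38%, with both peaks present, is the mixture expected of polyclonal CD8+ cells.

6. Write the report so that it claims only what was measured: "The expanded CD8+ αβ T-cell population shows a polytypic TRBC1 pattern, with no evidence of restriction by this assay." This wording leaves room for very small clones and for γδ populations, which the stain cannot assess.

7. Release the result without additional staining, since there is no ambiguous population to resolve. Any further investigation should follow from the blood film and the clinical course.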